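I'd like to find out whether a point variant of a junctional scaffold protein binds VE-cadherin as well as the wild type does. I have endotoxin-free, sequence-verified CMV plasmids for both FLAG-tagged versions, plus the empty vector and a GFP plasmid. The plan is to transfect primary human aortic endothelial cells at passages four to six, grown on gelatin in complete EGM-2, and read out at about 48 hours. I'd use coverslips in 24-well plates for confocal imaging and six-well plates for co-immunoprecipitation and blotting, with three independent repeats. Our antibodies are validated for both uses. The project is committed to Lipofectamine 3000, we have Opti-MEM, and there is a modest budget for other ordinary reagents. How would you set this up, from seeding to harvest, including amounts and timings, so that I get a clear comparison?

Will these cells make enough FLAG protein to pull down? Primary endothelium senses cytosolic DNA, so even delivered plasmid might be suppressed. Reasoning only raises that possibility. A small amount of experimental evidence in these cells suggests that ordinary lipofection often gives barely detectable protein, and that the TBK1/IKKε inhibitor MRT67307 raises it severalfold, provided treatment continues after the complexes come off.

Seed 40,000 cells per coverslip in complete EGM-2. Next day, combine 100 ng DNA and 0.2 µl P3000 in 50 µl Opti-MEM with 0.75 µl Lipofectamine in another 50 µl, and wait ten minutes. Scale fivefold for six-well plates. Add 5 µM MRT67307 just before the complexes, including for empty vector. After four hours, rinse and feed with medium containing fresh inhibitor, then wash it out at 24 hours. At 48 hours, fix coverslips, immunoprecipitate FLAG from the large wells, and compare VE-cadherin per recovered FLAG in each repeat. First blot one wild-type transfection with and without inhibitor to confirm the gain.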